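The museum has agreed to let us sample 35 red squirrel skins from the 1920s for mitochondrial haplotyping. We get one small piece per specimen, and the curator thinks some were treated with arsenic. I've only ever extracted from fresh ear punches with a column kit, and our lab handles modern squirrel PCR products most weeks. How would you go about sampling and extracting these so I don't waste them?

Your biggest risk is modern squirrel PCR product, so extract and set up PCRs in an ancient DNA facility, or a separate building with no squirrel work. Failing that, outsource the extractions.

1. Practise on expendable old skin, then start with three or four specimens.

2. Take about 2 to 3 mm of toe pad with a fresh blade and gloves each time. Store it dry and reserve half if possible. Arsenic is mainly a hazard to you, so agree dust protection and waste disposal with your safety officer.

3. Rinse in ethanol and then sterile water, mince, and digest overnight at 56 °C in 180 µl ATL with 20 µl proteinase K. Add more enzyme and DTT if tissue remains.

4. Purify on MinElute columns, which retain short fragments better than standard tissue columns. Elute twice in 25 µl into low-binding tubes, and include a blank per eight samples.

5. Amplify overlapping targets of 80 to 150 bp with BSA and a uracil-tolerant hot-start polymerase. If reactions fail, try a tenfold dilution to check for inhibition.

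6. Confirm haplotypes from two independent PCRs, since damage mimics mutations.

If even short targets fail, use the remaining extract for library preparation and mitochondrial capture.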